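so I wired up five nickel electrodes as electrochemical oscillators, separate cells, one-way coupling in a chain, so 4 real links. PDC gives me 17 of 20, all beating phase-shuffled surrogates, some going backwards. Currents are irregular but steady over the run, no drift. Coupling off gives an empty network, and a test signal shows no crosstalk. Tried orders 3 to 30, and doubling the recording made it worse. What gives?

Most likely you're fitting a linear model to strongly nonlinear oscillators. PDC only rejects indirect and backward links if the autoregressive model captures the dynamics. When it doesn't, other electrodes carry leftover information about each oscillator's state and get credited as drivers. Even a few nonlinear couplings can spread false links throughout the network, so distrust all of it. More data makes that bias more significant, and extra lags won't cure it. Independently phase-shuffled surrogates destroy all coupling, so beating them doesn't establish that a link is direct.

Nonlinearity doesn't always break PDC, so check by adding quadratic and cubic terms in each electrode's own past and its driver's. If held-out prediction improves and the false links contribute less, that's your answer. Then compare with nonlinear conditional Granger or conditional transfer entropy, conditioning on the other three electrodes. Start with three to five delays spaced about a quarter period apart, or use partial mutual information on mixed embedding (PMIME), which selects its own. PMIME can fail when coupling is confined to a frequency band, so try it first on a simulated chain matching your recording length and spectra. If the phases are well defined, a multivariate phase model is a good alternative that needs less data.

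Also check for synchronisation, because near locking, every method struggles with direction. If pairwise phase locking is close to one, weaken the coupling or detune the cells until phases slip. Measurement noise can create backward links too, so add a little to one channel and see whether its edges shift.

Tune everything on two cells until the reverse link disappears, then add a third to test indirect links. If it stays ambiguous, pulse one cell's potential and average over repeats. Only downstream cells should respond.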